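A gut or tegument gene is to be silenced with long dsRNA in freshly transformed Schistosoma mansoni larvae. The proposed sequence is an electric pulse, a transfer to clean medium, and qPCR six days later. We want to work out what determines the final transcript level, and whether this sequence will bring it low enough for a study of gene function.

The final level reflects two exposures: the pulse and the days in medium. Transfer removes the second, leaving gut transcripts nearly unchanged and tegument transcripts halved. The second alone removes over three quarters of both, through swallowing, I suspect. It follows that the exposure to keep is the medium: 30 µg/ml dsRNA for six days, unpulsed. This balance varies between laboratories, so compare both procedures by qPCR in at least two batches, each against irrelevant dsRNA. Adopt the soak if its knockdown is sufficient and at least equal.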